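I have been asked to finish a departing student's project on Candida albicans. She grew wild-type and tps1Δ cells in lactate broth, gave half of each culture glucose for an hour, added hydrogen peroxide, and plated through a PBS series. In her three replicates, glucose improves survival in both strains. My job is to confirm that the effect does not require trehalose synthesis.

I can't confirm that yet. This mutant dies in PBS, apparently from hypoosmotic shock. Her percentages equal true survival multiplied by stressed over unstressed dilution recovery, so if glucose shifts that ratio, the protection could be false.

I'll compare counts after 20 minutes in PBS, broth and 1 M sorbitol for every strain and treatment. If sorbitol preserves recovery, I'll repeat the experiment with it, using matched prototrophs and less peroxide for the mutant. Under those conditions I expect the mutant's protection to vanish, although I couldn't credit the diluent alone.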